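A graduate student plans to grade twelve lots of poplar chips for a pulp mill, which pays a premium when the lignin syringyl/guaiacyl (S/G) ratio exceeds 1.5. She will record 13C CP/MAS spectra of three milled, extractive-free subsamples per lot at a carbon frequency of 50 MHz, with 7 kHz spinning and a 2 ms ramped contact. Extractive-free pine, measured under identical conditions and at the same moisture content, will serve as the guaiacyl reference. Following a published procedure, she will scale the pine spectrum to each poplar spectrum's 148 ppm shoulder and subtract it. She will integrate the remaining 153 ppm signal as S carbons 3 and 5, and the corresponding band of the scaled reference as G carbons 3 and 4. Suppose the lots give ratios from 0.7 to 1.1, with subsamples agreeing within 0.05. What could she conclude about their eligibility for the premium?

Agreement within 0.05 tells us that the subsampling and measurement are repeatable. An error shared by every spectrum would leave that agreement intact, so we need to know whether anything could push all twelve ratios downward.

Several possibilities can be set aside. At 50 MHz, spinning at 7 kHz places sidebands 140 ppm from their parent peaks, so the aromatic and carbohydrate sidebands miss the region of interest. Extraction removes most of the soluble phenolics that might overlap it, and matched moisture limits differences in linewidth. Cross polarization does favor some carbons, but both integrals represent two oxygen-bearing aromatic carbons without attached hydrogens, which should respond fairly similarly.

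The subtraction is more troublesome. Scaling pine to the 148 ppm shoulder assumes that the whole shoulder in poplar is guaiacyl. However, syringyl carbons 3 and 5 appear near 153 ppm only when the oxygen on carbon 4 is etherified. In syringyl units with a free phenol, they move to about 148 ppm. The pine spectrum is therefore scaled up to cover some S signal, which gets counted as G. Because pine has its own intensity near 153 ppm, subtracting too much of it also removes part of the remaining S peak. Both errors lower the ratio.

Could this matter enough? Imagine lignin with 62 S units and 38 G units, giving a true ratio of 1.63. If ten of the S units are counted as G, the result is 52 divided by 48, or 1.08. Misassigning about a sixth of the syringyl has moved a qualifying lot into her observed range. A reading of 0.7 would need a much larger error, so those lots are less promising, but the free phenolic fraction is unknown and may vary between lots. She cannot apply a single correction factor.

We can be confident about the direction of this bias, though not its size. She should report her values as apparent ratios that probably underestimate S/G, and conclude that eligibility remains undetermined. To grade the lots, she should remeasure them by a method that distinguishes the two ring types directly, such as whole cell wall HSQC, agreeing on it with the mill first because a threshold of 1.5 means different things by different methods.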